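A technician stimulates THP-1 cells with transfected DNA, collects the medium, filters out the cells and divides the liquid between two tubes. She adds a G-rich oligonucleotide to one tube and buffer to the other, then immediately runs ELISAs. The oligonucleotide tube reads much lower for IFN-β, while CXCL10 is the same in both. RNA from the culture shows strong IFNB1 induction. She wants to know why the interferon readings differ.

An ELISA reading reflects protein released multiplied by detection efficiency. When G-rich DNA enters living monocytes, release can fall through a global translational shutdown that CXCL10 escapes, and translation must then be measured directly. Here, the oligonucleotide was added after the cells were removed. Both tubes therefore received the same released protein, which cancels from the ratio of their readings and leaves detection. The ordinary explanation, assay interference, applies. She should run IFN-β standards in matching medium with and without oligonucleotide, compare recovery, and check whether dilution relieves the effect.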